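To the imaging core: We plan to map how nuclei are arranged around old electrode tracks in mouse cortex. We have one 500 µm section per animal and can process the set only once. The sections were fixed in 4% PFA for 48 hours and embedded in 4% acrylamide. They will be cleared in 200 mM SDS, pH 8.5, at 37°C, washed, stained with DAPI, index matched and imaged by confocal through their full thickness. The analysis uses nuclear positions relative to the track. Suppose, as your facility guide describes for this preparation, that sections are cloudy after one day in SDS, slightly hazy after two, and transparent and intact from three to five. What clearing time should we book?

The sections are 500 µm thick, can be processed only once, and must be imaged through their full depth. The guide describes this same preparation as slightly hazy at two days and transparent and intact from three to five. The straightforward booking is three days, the first point at which clearing is complete.

If a properly run three-day clearing spoiled the maps, the likeliest cause would be the track itself. An old electrode track is surrounded by compact glial scar, which could clear more slowly than ordinary cortex. Residual haze would then hide deep nuclei just where their arrangement matters most. I doubt this would be a large effect, since the scar is thin, detergent enters from both faces, and index matching follows. Still, three days sits at the edge of the stated window, and another day costs little.

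The opposite worry is that longer exposure removes something the analysis needs. SDS can extract proteins and damage epitopes, but the readout here is DAPI bound to genomic DNA, which should stay trapped in well-fixed, embedded nuclei. Only positions are required, so a modest change in brightness would not matter. There is no reason to accept haze at two days to protect a label that is not being used.

Swelling could change distances, but it depends heavily on the washing and index-matching solutions, and stopping a day earlier would not eliminate it. Identical handling should keep the animals broadly comparable, with distances understood as those in processed tissue. Tearing around the track is conceivable, although the gel provides support and the guide reports intact sections through day five. Leftover SDS could interfere with staining, which the planned wash already addresses.

Please book four days in SDS at 37°C for every section, followed by the planned washing, staining and imaging. That leaves a day of margin on each side within the reported window. The only precaution I would add is to photograph each section with a scale before clearing and after index matching, so that size changes can be corrected. I am quite confident this will give usable nuclear maps.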